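When does a control stop being neutral? In a rat model of glaucoma, a thread tied around the eye raises its pressure. A sham thread laid flat seems harmless at first, but can produce high pressure and retinal damage over weeks, probably as the loop tightens.

Immunologists compare a receptor-blocking DNA strand with a nominally inactive one. That control can provoke cytokine release at one dose and inhibit it at a higher one, where it makes the blocker look feeble. With thread and strand alike, too strong a mock treatment reproduces part of the real one.

**Exercise**

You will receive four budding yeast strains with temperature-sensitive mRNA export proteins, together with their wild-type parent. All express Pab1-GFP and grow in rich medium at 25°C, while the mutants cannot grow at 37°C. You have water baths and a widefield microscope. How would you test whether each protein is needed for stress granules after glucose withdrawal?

**Solution**

Whatever switches off the proteins must also be applied to the control, and any effect it has on the outcome gets subtracted from the answer. Heat exposure is thus comparable to thread tension or strand dose. Too much could lower the parent's response until defective mutants seem ordinary. Unlike the sham thread, however, it cannot be eased for the control alone, because the strains must be treated alike.

The particular fact you need is that an hour at 37°C can suppress these granules. Split each culture, leaving half at 25°C and resuspending half in prewarmed 37°C medium for 10 minutes. Wash into glucose-free medium at the matching temperature, alongside fed controls, and image 10 minutes later. A weak response in the shifted parent calls for less heating, with no extra starvation. Retest apparently normal mutants after an hour at 33°C, and confirm inactivation before ruling them out.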